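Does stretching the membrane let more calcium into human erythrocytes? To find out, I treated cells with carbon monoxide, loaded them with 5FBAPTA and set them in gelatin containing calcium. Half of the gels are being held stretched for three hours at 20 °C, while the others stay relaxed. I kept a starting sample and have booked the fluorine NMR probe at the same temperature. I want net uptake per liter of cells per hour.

Begin with a mass balance. Chelator in these cells is free (area F, 0 ppm), complexed with calcium (B, 5.8 ppm), or apparently complexed with both calcium and protein (P, about 7.3 ppm). Relaxed areas track amounts, and both complexes carry calcium, so occupancy is:

f = (B + P)/(F + B + P).

At 20 °C, broadening hides P, reducing this expression to the smaller B/(F + B). If P is around half of B, a third of the captured calcium goes unseen.

You must therefore make P measurable. Finish the stretching as planned, remove the gelatin, and wash with calcium-free saline to clear external calcium and escaped chelator. Lyse by freezing and thawing, collect relaxed spectra at 37 °C, and fit all three signals without flattening the broad one.

Obtain total chelator per liter of cells, C, by adding a known quantity of its potassium salt. Hourly net uptake is then C × (final f − starting f)/3, which you compare between stretched and relaxed gels.

Evidence for P's identity and size is thin, so confirm that it grows with a calcium ionophore and use your own areas.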